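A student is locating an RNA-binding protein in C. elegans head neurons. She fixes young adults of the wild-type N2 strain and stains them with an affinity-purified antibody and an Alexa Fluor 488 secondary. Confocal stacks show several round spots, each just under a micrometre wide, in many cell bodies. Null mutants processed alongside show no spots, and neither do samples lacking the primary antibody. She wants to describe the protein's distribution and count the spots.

**Question 1. When might spots like these be produced by the label itself?**

This can happen with a fluorescent protein fusion. mNeonGreen, although monomeric in vitro, can gather into poorly mobile foci in worm neurons even at single copy. Reducing expression or changing the tagged terminus may leave those foci intact, so such work calls for expressing the tag alone and rebuilding the fusion with monomeric EYFP.

**Question 2. Does she need those strains?**

No. Her N2 animals express no fluorescent protein, and the dye arrived only after fixation, so no tag could have clustered the protein in life. The blank null mutant supports the antibody's specificity, while omitting the primary excludes autofluorescence and stray secondary antibody.

**Question 3. How should she proceed?**

She should acquire unsaturated stacks at constant settings, set a detection threshold using the null mutant, and count spots per cell body in coded images. After averaging within each animal and repeating the staining independently, she can report that the endogenous protein is punctate in fixed neurons.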